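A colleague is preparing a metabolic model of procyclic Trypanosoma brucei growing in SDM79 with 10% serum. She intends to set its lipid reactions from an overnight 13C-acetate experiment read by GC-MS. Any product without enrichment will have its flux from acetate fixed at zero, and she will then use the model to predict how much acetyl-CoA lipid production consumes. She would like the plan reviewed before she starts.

The rule that sets fluxes to zero would spoil the prediction. Under these conditions, expect GC-MS to show labelled sterols and fatty acids at background. Yet 14C-acetate enters both at similar rates, so her model would omit about half of the acetate retained in these two classes.

She should obtain the constraints with [1-14C]acetate, incubating 10^8 cells for 16 hours in 5 ml containing 4 mM acetate and 10 µCi. Glucose, threonine, leucine and proline should each be 4 mM. After extraction, one half is transesterified for fatty acids and the other is used for sterols, with measured aliquots run on separate thin-layer plates.

For each class, nmol per hour per 10^8 cells equals twice the band dpm divided by the product of the fraction loaded, the medium's dpm per nmol of acetate and 16. This covers retained acetate only, so carbon from other precursors needs its own terms.

I recommend constraining both branches with the 14C rates, using 13C to identify the sterol products, and deleting the zero rule.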